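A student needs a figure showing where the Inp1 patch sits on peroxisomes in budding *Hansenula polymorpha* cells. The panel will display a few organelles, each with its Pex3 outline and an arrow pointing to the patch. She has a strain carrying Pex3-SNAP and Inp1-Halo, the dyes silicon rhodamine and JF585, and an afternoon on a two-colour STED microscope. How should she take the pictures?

**1. She should record both channels by STED. How does she set this up?**

She labels Pex3-SNAP with silicon rhodamine and Inp1-Halo with JF585, focuses on a clear ring and acquires both colours. Inp1-Halo gives evident patches that match the pattern of Inp1-GFP, so an overlay will show the patch against the membrane.

**2. When would she choose differently?**

She would reconsider if she had to correlate a faint, sparse partner with Pex3 along the membrane. Atg30 in this yeast gives such a signal in STED, even with HaloTag. Independent noise draws a correlation towards zero, so differences in abundance can pass for differences in colocalisation. For that job, the starting choice is Pex3-Halo in STED with a GFP-tagged partner in confocal mode.

**3. Why does that concern not apply to her figure?**

She wants only a location, which takes less signal than measuring how intensity varies around a ring. Her patches are easy to see, and she will calculate no correlation. She should use her existing strain and go ahead with dual STED.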